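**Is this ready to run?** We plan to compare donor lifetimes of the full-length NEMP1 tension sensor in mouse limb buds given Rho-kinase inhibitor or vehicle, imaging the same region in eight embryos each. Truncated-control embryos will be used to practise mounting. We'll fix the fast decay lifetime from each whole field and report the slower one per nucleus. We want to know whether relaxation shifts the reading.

**Best answer.** Most people would worry about autofluorescence, but your fit already separates the fast component that probably represents it.

The truncated construct caught my eye, because a supposed zero that reads high erases real effects when subtracted. An empty bacterial reporter can do this, exceeding a DNA fragment's true background and hiding its weak promoter. Likewise, truncated NEMP1, unlike most such controls, reads longer than its sensor in limb buds, so subtraction suggests negative tension.

That error needs the truncated lifetime to enter the calculation, and yours is only mounting practice. Both measured groups carry the same intact sensor. Run it as written, with embryos as replicates, and expect a shorter lifetime with the inhibitor.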